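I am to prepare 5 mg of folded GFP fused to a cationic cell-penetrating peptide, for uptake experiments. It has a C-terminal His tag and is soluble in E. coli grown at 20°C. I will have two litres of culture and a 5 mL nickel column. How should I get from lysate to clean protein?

Everything depends on one short handle being reachable, on a molecule that also carries something sticky. Being dissolved doesn't guarantee that. A site covered by its neighbours binds nothing, however plentiful it is. Some antibody fragments fail to bind the closed HIV envelope assembly, probably because adjacent subunits cover their target, yet can bind a version that opens more easily.

My handle is the tag, and the peptide might bury it in soluble clumps or against host proteins. That explanation is unproven, but such fusions often run through nickel. If I load straight away, I risk discarding good protein and collecting mostly contaminants.

The treatment known to help is sarkosyl. I'll add one volume of 2% stock to nine of unclarified lysate, giving 0.2%, and mix gently for 15–18 hours at room temperature. Then I'll spin, filter, load, wash and elute with a gradient to 500 mM imidazole containing 0.2% sarkosyl. The GFP should stay folded, but I'll check its brightness after dialysing out the detergent.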